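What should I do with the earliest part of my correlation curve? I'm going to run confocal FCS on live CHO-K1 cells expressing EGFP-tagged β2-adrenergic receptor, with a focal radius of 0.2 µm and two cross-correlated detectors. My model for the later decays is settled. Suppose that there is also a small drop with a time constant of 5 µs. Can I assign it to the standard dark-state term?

Yes. The decay that gets wrongly called blinking with this receptor is the one near 1 ms, which comes from diffusion inside the cell and takes a 3D term alongside the slow 2D one. You are asking about something two hundred times faster.

Work out what diffusion would require. With w = 0.2 µm and a time of 5 µs, D = w²/(4τ) comes to 2,000 µm²/s. Free EGFP manages only about 100 µm²/s in water, and less in cytoplasm. No protein or vesicle can cross your focus that quickly. Cross-correlating two detectors also removes afterpulsing as an explanation, and 5 µs is just where EGFP photophysics belongs.

Multiply the diffusion part of your model by

1 − T + T·exp(−τ/τT)

where T is the dark fraction and τT is its relaxation time. Start τT at 5 µs, let both parameters float, and use the same laser power across cells. You need no pinhole or focus series to assign this drop. Fit it as photophysics and carry on.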